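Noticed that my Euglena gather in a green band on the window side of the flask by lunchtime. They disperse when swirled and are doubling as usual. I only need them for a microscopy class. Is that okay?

Yes, that's perfectly okay. Euglena swim towards moderate light, so a green band on the window side is just what a healthy, motile culture does. With the cells dispersing when swirled and doubling as usual, there's nothing to fix. Keep them at room temperature with the cap loose, out of direct sun so the flask doesn't overheat.

The band is handy for your class. Leave the flask undisturbed that morning and pipette from the greenest part to get plenty of active cells on every slide. Subculturing one to two weeks ahead will give you a vigorous culture and a spare flask.

They swim quickly, so mix a drop of culture with a drop of 1 to 2% methylcellulose, or trap them among a few cotton wool fibres. Have students find them at 100×, then move to 400× for the chloroplasts, red eyespot and squirming changes of shape. The flagellum is easiest to see with phase contrast or the condenser iris partly closed.

You could also turn your observation into a demonstration. Wrap a small tube of culture in foil, cut a little window in it, and stand it facing a cool lamp at the start of the lesson. Unwrap it gently after 30 to 60 minutes, and you should see a green patch where the light came in.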